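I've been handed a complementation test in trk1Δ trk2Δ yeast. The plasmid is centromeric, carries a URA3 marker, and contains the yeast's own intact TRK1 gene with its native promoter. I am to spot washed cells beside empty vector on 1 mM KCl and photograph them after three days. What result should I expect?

One customary concentration will decide this, which makes me pause. Such tests can miss weak performers, as when a spin suited to alpha CaMKII leaves beta clusters unpelleted, probably because they are smaller or looser.

In this strain, full-length hERG can look dead at 1 mM yet rescue at 5–10 mM, just short of where empty vector grows. Labs disagree about that, so with hERG I would check by titration.

But that failure needs a protein that is poor at uptake. I am restoring the cell's own high-affinity transporter, which supports growth on far less than 1 mM. I expect TRK1 spots to grow and empty-vector spots to stay blank, and I'll pour the plates as specified.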